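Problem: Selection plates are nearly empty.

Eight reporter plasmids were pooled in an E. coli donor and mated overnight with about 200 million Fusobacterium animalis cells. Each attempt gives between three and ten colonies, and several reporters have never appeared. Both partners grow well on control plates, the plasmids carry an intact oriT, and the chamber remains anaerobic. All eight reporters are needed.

These counts are normal, since untreated recipients yield only 10^-8 to 10^-7 transconjugants per cell. Before mixing, hold the recipient in 12% (vol/vol) ethanol for 15 minutes and wash it thoroughly. This may give around four times the efficiency, a benefit you should not expect from a 42°C shock. Support comes from just one strain, so confirm that total colonies exceed those from untreated controls. Also enlarge the mating. Covering eight constructs with 95% probability takes about 8 × ln(160), or 41, independent transconjugants, equivalent to 0.4 to 4 billion untreated recipients.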